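A mass spectrometrist would naturally assume that if some additive helps, a little more will do no harm. Yet peracetic acid in a sprayed norharmane coating improves tissue images of salicylate only over a narrow range. A modest excess is worse than omitting it, probably partly through coarser crystals.

Crosslinking acetoacetate polymers with diaminopropane also has a peak. Excess linker lowers the softening temperature, probably by tying up attachment points in small rings that join nothing. In each case, testing only a generous treatment conceals a better result.

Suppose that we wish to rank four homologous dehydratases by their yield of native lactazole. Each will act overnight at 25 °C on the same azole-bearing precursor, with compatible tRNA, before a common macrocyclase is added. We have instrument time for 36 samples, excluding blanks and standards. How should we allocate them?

Overnight dehydration is our generous treatment, and a serine that ought to survive is the site that it can waste. A vigorous homologue might overshoot and rank last. Nine replicates apiece would only make that ranking more precise.

Lactazole's own dehydratase, left to finish without macrocyclase, converts all five free serines regardless of the installed azoles, giving a product 18 Da light. Introducing both enzymes together after the azoles gives one 18 Da heavy, while combining everything initially gives native product. Homologues need testing, with timing varied instead of dose. Allocate the samples as four enzymes, three schedules and three replicates. Measure all three masses, and rank each enzyme under its best schedule.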